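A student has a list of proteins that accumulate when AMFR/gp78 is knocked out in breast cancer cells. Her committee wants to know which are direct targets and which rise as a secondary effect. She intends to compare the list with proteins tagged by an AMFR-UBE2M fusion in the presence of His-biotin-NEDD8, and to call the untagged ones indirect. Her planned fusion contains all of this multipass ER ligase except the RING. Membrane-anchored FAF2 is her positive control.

**Question 1. How could her design distort the division into direct and indirect effects?**

It could make nearly everything look indirect. An AMFR fusion that retains the membrane region can be present in cells and still transfer very little NEDD8, leaving real substrates untagged. FAF2's membrane anchor is no reason to insist on that design, because short cytosolic fusions containing the CUE domain can label it. Whether length or anchoring causes the difficulty is unknown, and the evidence is qualitative and confined to this ligase. She needs to measure transfer herself.

**Question 2. How should she obtain a list worth comparing?**

She should build three RING-free UBE2M fusions side by side: CUE alone, CUE through G2BR, and her original design. With resources for just one, she should pick CUE through G2BR. Each goes into the knockout cells with tagged NEDD8, alongside unfused AMFR as a baseline.

After checking expression, she must ask whether total NEDD8 conjugates increase and whether FAF2 becomes modified. A construct failing either test is dropped, even if it most resembles the native ligase. Ideally, two passing constructs proceed through nickel purification, streptavidin purification and mass spectrometry, since different boundaries can recover quite different numbers of proteins. She should look for AMFR, FAF2 and BAG6, and avoid equating more hits with greater specificity.

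**Question 3. What can she then tell her committee?**

Proteins that both accumulate and acquire the tag are candidate direct targets. CUE binds ubiquitin and could collect other ligases' substrates, so she should include unfused UBE2M and a binding-defective fragment as controls. Confirmation requires intact AMFR, tested by endogenous co-immunoprecipitation, binding between purified proteins, and denaturing ubiquitination assays after raising or lowering its level. Untagged proteins remain unresolved, partly because soluble fragments may overlook recognition within the bilayer.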